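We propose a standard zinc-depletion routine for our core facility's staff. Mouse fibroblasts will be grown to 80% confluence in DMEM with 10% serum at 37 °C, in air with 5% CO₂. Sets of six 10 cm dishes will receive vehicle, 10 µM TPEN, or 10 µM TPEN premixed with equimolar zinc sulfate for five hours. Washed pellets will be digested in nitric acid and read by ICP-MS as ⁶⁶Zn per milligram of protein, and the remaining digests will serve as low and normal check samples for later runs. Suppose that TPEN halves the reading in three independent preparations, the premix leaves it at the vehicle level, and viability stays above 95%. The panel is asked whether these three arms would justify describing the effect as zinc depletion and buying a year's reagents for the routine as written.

TPEN enters cells and binds zinc, so the first question is whether the metal leaves or is merely sequestered. ICP-MS of an acid digest counts zinc whatever its ligand, and any complex remaining in the pellet would still be measured. A halved reading therefore means that zinc has left with the medium or washes. Even if some leaves during washing, it is zinc that TPEN removed from cellular ligands.

Loss from dying cells is an unlikely explanation with viability above 95%, and normalising to protein allows for differences in cell recovery. Protein per cell would have to double in five hours for the denominator to explain the result. The premix supplies the same compound with its binding site filled and leaves the reading unchanged, which argues against an effect of TPEN unrelated to chelation. TPEN also binds copper and iron, and that would matter when attributing a downstream phenotype, but here zinc itself is measured.

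In the digest and instrument, stray zinc or sulfur-based interferences at mass 66 would add signal to all arms and tend to shrink the difference. The 10 µM sulfate in the premix is negligible beside the roughly 0.8 mM typical of DMEM, and any TPEN left in the pellet is too scarce to suppress the signal by half. Serum zinc varies between lots and could alter the size of the effect, but 10% serum typically supplies only a few micromolar, leaving TPEN in excess, and each run has its own vehicle arm.

The leftover digests are also suitable check samples. Zinc is nonvolatile and stays dissolved in dilute nitric acid, so in the capped plastic tubes standard for trace-metal work it has no ready route out or in.

The three arms, reproduced in three independent preparations, would justify describing the effect as depletion of total cellular zinc under these conditions. The panel can approve the routine as written, and the year's reagents, with high confidence.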